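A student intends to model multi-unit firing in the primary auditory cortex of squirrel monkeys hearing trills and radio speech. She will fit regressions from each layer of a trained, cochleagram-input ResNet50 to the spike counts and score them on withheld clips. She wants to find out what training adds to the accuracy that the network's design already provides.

**1. Why would shuffling the trained weights give a misleading comparison?**

In this preparation, a shuffled ResNet50 predicts firing less well than a re-initialized one. Training would get credit for that additional gap, especially on the trills. The evidence covers this one architecture, so with another she would need to compare both controls on each sound set to learn whether they differ.

**2. What should she show besides network scores?**

She should show a strong linear spectrogram model, since a weak one makes any network look impressive. A good recipe is a cochleagram with 211 filters, a 50 to 8000 Hz range and 87.5% overlap, downsampled to 20 Hz.

**3. How should she calculate what training adds?**

She should set up the same architecture at its default initialization, with no learned weights, biases or normalization statistics, using several seeds as a safeguard. With fixed preprocessing and regression procedure unchanged, she should report each layer's trained score minus its mean re-initialized score, separately for trills and speech.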